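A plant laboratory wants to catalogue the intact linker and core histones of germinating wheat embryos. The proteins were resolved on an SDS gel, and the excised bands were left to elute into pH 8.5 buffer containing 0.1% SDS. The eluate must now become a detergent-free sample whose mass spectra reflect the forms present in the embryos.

Each spectrum records whatever survives cleanup, plus any mass gained along the way. Acetone precipitation of this eluate can lose H1. Base also probably condenses acetone into protein-reactive products, explaining +98 Da satellites. Chilling or hurrying leaves the base present, so neither is dependable.

It follows that the precipitant should acidify while retaining H1. Trichloroacetic acid at about 25% does both and yields a redissolvable pellet. For sample volume V and volume x of 100% (w/v) stock, x/(V + x) = 0.25 gives x = V/3. Chill, spin, and use cold acetone only for washing the acidified pellet.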